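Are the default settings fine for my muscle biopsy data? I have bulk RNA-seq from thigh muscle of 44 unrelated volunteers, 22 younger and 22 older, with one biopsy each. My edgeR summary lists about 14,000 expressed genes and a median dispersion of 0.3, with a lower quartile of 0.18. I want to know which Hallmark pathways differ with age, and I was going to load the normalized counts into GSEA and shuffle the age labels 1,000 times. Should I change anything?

Your plan is reasonable, so keep phenotype permutation.

Shuffling labels gets into trouble when replicates are nearly identical, as cultures of one cell line can be, particularly at dispersions around 0.01 or lower. GSEA's signal-to-noise score, (mean1 − mean2)/(SD1 + SD2), then keeps climbing with read count for a given fold change. A few highly expressed genes can carry an entire set, and because shuffled data lack such scores, that set appears significant. That is when a preranked run is preferable.

Your unrelated volunteers have a median dispersion of 0.3, and most genes are comfortably above 0.1. The score levels off once counts well exceed the reciprocal of dispersion, which is about three reads for your typical gene. A gene with 10,000 reads therefore has practically no advantage over one with 100.

Load your median-of-ratios normalized counts, leave the metric at signal-to-noise, and run the 1,000 permutations. Then read the false discovery rates and leading edges as usual. Permuting people also preserves correlations among genes, which gene-set permutation would ignore.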